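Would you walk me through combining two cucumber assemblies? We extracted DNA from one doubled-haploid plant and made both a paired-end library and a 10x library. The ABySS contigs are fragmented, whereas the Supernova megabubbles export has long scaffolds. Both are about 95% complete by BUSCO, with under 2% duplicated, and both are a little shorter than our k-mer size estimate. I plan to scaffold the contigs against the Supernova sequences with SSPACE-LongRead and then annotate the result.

Your plan is suitable for this material. A megabubbles guide is risky when it comes from a heterozygous individual or a mixture of individuals, because it then holds alternative alleles that scaffolding can turn into separate loci. A doubled-haploid plant has two essentially identical chromosome sets, so there are no alternative haplotypes to carry over. Your BUSCO scores and assembly lengths agree. You can use the export you have, without new sequencing or haplotig purging.

1. Screen both assemblies for adapters and microbial contamination. Set aside chloroplast and mitochondrial scaffolds so that they do not encourage false joins with nuclear sequence.

2. Record the total length, sequence count, N50 and gap content of each input. Note the BUSCO version and lineage so that later scores are comparable.

3. Run SSPACE-LongRead with the ABySS contigs supplied through `-c` and the Supernova sequences through `-p`. Begin with the default settings, and save the logs and the evidence for each join.

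4. Calculate the same statistics for the output. You should see fewer, longer scaffolds, with some added length from gaps and similar or slightly better completeness.

5. Map the paired-end and linked reads back. Inspect joins with clusters of discordant pairs or abrupt losses of shared barcodes, and break those that lack support.

6. Align the scaffolds to a published cucumber reference to find large disagreements. Let your reads decide each case, since cultivars can differ by real rearrangements.

7. Fill the gaps that your paired reads can close, then fix the assembly version so that coordinates stay stable.

8. Mask repeats and annotate with transcript and protein evidence. Finish with the customary BUSCO run on the proteins, using one isoform per locus.

Before committing to annotation, compare the combined assembly with the Supernova assembly alone, and carry forward whichever has better completeness and better supported joins.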